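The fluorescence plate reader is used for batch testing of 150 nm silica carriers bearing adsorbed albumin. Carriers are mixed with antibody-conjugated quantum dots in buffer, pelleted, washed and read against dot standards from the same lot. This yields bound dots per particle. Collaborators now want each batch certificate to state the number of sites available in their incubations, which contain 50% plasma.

1. Prepare matched samples in buffer and albumin-depleted 50% plasma. The buffer count may be ten to twenty times the plasma count, probably because a loose protein layer covers epitopes. This affects binding itself, whichever instrument reads it.
2. Add a probe concentration series while the plasma is present, and agitate for an hour at 37 °C. Washing beforehand would remove the effect you need to measure.
3. Only then pellet, wash and read, because a plate reader also detects unbound dots. Check particle recovery, since losses mimic poor labelling.
4. Subtract blanks and divide bound dots at saturation by recovered particles. With about one antibody per dot, this estimates accessible sites.
5. Include carriers exposed to plasma, washed and labelled in buffer. A restored count shows that the epitopes survived.
6. Include carriers labelled before plasma exposure. An unchanged count excludes signal loss after binding.
7. Measure remaining free albumin, because competition also passes both controls.
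8. Certify both counts with their media. The expected gap is based on limited evidence and cannot replace measuring each coating.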